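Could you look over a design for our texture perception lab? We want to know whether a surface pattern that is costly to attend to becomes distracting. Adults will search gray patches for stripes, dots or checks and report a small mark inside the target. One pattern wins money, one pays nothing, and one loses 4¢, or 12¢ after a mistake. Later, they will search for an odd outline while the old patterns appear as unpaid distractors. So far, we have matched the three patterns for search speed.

Change the payoffs first. What reinforces selection is the expected payoff when correct minus the expected payoff when wrong. Spotting your losing pattern saves 8¢, so it could become distracting through ordinary reward learning.

Give a $10 balance and make all mistakes and late answers free. A correct answer to the losing pattern should bring −10¢ on 80% of occasions and +10¢ on the rest. Swap those odds for the winning pattern and leave the third unpaid. Counterbalance the assignments, and mention only that winning and losing are possible.

You might expect people to abandon the losing pattern, but with colors they largely carry on. I cannot promise that for textures, so pilot an 800 ms deadline and inspect accuracy and timeouts by pattern and block.

To equalize successful selections, let the pattern with the lowest tally of correct answers come next, drawing lots for ties. At test, use the trained unpaid pattern as your baseline.

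Finally, ask what determined earnings. Loss capture concentrated among people who mention pattern would suggest that they found it and deliberately held back.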